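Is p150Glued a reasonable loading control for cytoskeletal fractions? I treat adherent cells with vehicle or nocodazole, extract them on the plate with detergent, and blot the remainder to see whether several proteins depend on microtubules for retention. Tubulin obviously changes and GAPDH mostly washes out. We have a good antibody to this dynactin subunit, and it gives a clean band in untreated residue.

No, because dynactin itself responds to the drug. As nocodazole removes tubulin from the residue, dynactin can increase, along with dynein, BICD2 and LIS1. The likely destination is the nuclear envelope, which stays on your plate. Dividing by a rising band would make an unchanged protein look depleted, handing you a false microtubule binder.

Load equal cell equivalents and check the lanes with a total-protein stain. Use loss of tubulin plus MAP4 or EML4 to show that the treatment worked. Then calculate log2(nocodazole/vehicle) for each candidate across replicates.

Apply the same caution to those candidates, since every band sums all the structures that survive detergent. A negative value suggests microtubule association, a positive one suggests recruitment elsewhere, and zero could conceal both. Stain treated and untreated cells, intact and extracted, to find out where each protein is held.

Include p150Glued in that staining and look around the nucleus. Its relocation is partly inferred from dynein's, and the fractionation evidence covers just one human line.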